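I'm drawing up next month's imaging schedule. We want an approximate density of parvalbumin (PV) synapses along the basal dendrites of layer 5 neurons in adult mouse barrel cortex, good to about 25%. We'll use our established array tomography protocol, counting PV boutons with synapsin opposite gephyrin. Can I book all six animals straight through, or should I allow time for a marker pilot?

Making one stain mandatory always raises the question of who gets left out. It does serious harm when the sample includes a class that often lacks the signal. For gephyrin that class is somatic PV synapses, of which a fifth to a third go unseen, enough to distort a comparison with dendrites.

Your counts are all dendritic, though, and in this tissue gephyrin misses only about a tenth of those. That is well inside your tolerance, and there is no second compartment to be compared unfairly. Book all six animals, use the established protocol, and calculate the densities as you normally would.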